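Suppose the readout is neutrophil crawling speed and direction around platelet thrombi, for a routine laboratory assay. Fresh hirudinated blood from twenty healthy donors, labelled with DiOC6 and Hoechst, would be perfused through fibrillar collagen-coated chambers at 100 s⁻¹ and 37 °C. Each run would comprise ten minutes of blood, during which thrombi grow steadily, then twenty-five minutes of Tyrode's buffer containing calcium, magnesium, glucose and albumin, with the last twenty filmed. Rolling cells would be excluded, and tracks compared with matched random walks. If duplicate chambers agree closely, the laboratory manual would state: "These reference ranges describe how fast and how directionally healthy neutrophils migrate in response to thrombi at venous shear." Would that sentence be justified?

Your design handles several concerns well. Hirudin preserves physiological calcium, the buffer supplies the cations that integrins need, and excluding rolling cells keeps them from inflating crawling speed. Close duplicates would show repeatability, although both chambers would share any effect of the protocol itself.

That makes it important to ask whether the thrombi you film provide the same stimulus as thrombi in blood. During the first ten minutes, newly arriving platelets activate and release mediators that attract neutrophils. Switching to buffer ends that supply. Granule release is largely an early event after activation, and continued flow carries soluble products away. Filming begins five minutes after the switch and ends twenty minutes later, so you would be watching neutrophils around thrombi that have stopped growing, with signals that are probably fading.

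Could the remaining stimulus be enough? Surface-bound chemokines, P-selectin and some continuing secretion may well sustain crawling, but that does not mean speed and direction would be unchanged. You also remove plasma and red cells, and at the same 100 s⁻¹ the less viscous buffer exerts severalfold lower shear stress.

The random walks cannot settle this, because they test whether movement is biased under the conditions filmed. Weak directionality could reflect a washed-out gradient, yet your manual would present it as the normal response of healthy cells. Twenty donors would not remove that shared effect.

So the sentence would not be justified as written, although the assay can still serve for standardized comparisons. I would keep the protocol and write: "These provisional ranges describe the crawling speed and directionality of DiOC6- and Hoechst-labelled neutrophils from twenty healthy donors around preformed, no longer growing platelet thrombi, 5–25 minutes after replacing blood with Tyrode's buffer at 100 s⁻¹. They may not represent migration around growing thrombi in flowing blood."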